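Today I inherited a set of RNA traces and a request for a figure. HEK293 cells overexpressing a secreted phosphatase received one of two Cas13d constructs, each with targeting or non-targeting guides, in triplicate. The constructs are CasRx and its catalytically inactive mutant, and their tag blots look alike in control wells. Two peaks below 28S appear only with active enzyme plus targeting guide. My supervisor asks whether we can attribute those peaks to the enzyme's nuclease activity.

Can I take a missing pair of peaks at face value? I couldn't if I were judging overall damage by different orthologs. An enzyme such as DjCas13d may leave ribosomes alone and still upset hundreds of genes, so I'd rank those by guide-dependent loss of a bystander fluorescent protein.

But both constructs here are CasRx, differing only at catalytic residues. There is no second ortholog with its own taste in substrates, and the claim concerns the peaks themselves. The standard inactive-mutant comparison answers it.

I'll confirm that the samples were extracted together and loaded evenly. Then I'll integrate the two fragment peaks, divide by the 28S area, and plot every replicate for all four conditions beside representative traces. Rough handling wouldn't single out the wells with both active enzyme and a matching guide, and the blots show that the mutant is expressed.

If the replicates agree, my answer is yes. The legend will say that the fragmentation requires both a targeting guide and catalytically active CasRx.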